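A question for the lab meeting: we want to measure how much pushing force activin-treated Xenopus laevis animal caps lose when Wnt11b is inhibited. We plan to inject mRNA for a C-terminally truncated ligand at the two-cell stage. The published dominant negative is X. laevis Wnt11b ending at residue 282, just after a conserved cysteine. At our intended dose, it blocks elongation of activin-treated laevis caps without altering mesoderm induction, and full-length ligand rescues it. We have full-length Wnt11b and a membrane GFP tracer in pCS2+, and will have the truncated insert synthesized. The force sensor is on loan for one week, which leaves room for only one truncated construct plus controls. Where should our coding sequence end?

The construct ending at residue 282 comes from the same species and ligand we want to inhibit, and it has been used in the same activin-treated tissue. At our dose it blocks elongation, spares mesoderm induction and is rescued by full-length ligand. With room for one construct, I would need a strong reason to move that boundary.

Ending just after a cysteine makes me pause, because truncation can leave a disulfide partner missing and encourage retention or aggregation. But removing roughly seventy residues, about a fifth of the protein, is already part of the working reagent. Any unpaired cysteine was present when it passed those tests, and could even contribute to inhibition. Trimming one residue or adding ten would barely change the size or molar dose, yet could alter folding unpredictably.

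Could the inhibition fade before we measure force? Injected message should be translated within an hour or two, caps are cut roughly six hours after injection, and extension develops over the following half day. Protein therefore has a head start of several hours. The message will decay, but the known elongation block covers essentially the period when we would be recording. Nor should a modest amount of GFP message, perhaps a hundred picograms against tens of nanograms of endogenous mRNA, compete appreciably for translation.

A cap might also push less because it had failed to become mesoderm, but preserved induction argues against that, and rescue argues against general toxicity. Blocked elongation needn't mean zero force, although that is the quantity we are trying to measure and no reason to redesign the inhibitor. A failed redesign would take a week or two to replace, which would outlast the loan.

I would end the coding sequence at residue 282, exactly as in the established construct, followed immediately by a stop codon, untagged in pCS2+. Before ordering, I would align our translation with that construct to confirm that the numbering includes the signal peptide in the same way. Before the sensor arrives, I would confirm that our mRNA batch blocks cap elongation. I'm very confident this is the right endpoint.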